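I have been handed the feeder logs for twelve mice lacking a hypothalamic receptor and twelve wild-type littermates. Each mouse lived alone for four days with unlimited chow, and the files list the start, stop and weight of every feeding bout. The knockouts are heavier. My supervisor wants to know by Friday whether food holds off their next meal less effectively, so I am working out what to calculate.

I could divide each pause by the meal before it, but a mouse often starts eating with food still inside it. Eating 0.1 g on top of 0.3 g leaves it as full as eating 0.4 g from empty, yet quadruples that ratio for the same pause. The division also lumps baseline waiting in with the delay caused by food. What I need is fullness at the end of each meal.

I will assume that fullness x empties as dx/dt = −k√x. Starting from zero after a long pause, I will step through each mouse's bouts, with gap being the time since eating last stopped:

x_start = max(0, √(previous x_end) − k × gap/2)²

x_end = x_start + grams eaten

Both genotypes get the same k. I have no emptying data, so I will choose the value that best predicts held-out wild-type intervals, then repeat everything at half and one and a half times that value.

Next I will group bouts into meals by one rule and pair every complete intermeal interval with the fullness at its start. Light and dark need separate fits, since that difference could swamp the genotype, but fullness carries across the switch.

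My model is `interval ~ fullness * genotype + (1 | mouse)`, with random slopes if they can be estimated. The intercept is baseline waiting and the slope is extra delay per gram. I will compare slopes and predicted intervals at matched fullness.

Support in mice is only exploratory, so I must check the line against a moving average and see whether it predicts better than the ratio. I should also run a logistic regression of whether each bout ends its meal on fullness, in case the knockout affects stopping instead. Finally, my fullness is modelled, so I would need measured emptying before attributing a different slope to different sensitivity.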